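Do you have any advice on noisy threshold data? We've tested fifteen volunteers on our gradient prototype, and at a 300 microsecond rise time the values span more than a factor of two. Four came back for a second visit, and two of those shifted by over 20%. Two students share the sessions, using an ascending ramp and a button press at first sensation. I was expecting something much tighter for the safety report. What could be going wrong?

Possibly very little is wrong. A factor of two across fifteen people is what an ordinary 20% standard deviation produces. The repeat shifts deserve more attention, as I'd hope for about 10%.

My first suspect is the judgement of first sensation, especially with two students giving instructions. Use one script and a practice run, and ask where it was felt, since vibration is easily mistaken for stimulation. Next is position, where a centimetre or two can matter, so use a fixed stop and the same posture, with hands apart. Third, a continuous ramp adds reaction time to the result. Use separate bursts a few seconds apart, in 3 to 5% steps near threshold, and take the median of three runs.

Check first whether the two who shifted changed operator. Then bring the four back and measure three times without moving them, again after repositioning, and again with the other student. The stage where the scatter appears tells you what to fix. If it persists, use a randomised staircase and record the coil current to confirm the output.

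For the report, give the mean, standard deviation, lowest threshold and repeatability, and keep the sensitive volunteers in. Treat anyone who felt nothing at maximum output as above that value, because dropping them biases the mean downwards. If the prototype is an asymmetric head gradient, shallow positioning and older volunteers may inflate the left-right threshold in particular. Before setting limits, confirm that axis in the scanner across the intended ages, with the deepest working position verified on a localizer.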